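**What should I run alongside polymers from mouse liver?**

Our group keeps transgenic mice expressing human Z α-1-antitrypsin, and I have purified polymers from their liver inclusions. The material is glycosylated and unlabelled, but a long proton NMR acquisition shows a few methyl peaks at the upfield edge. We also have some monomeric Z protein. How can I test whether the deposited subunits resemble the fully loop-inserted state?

**Best answer:** Run a monomer that has been cleaved with chymotrypsin. The choice of enzyme matters most, because the position of the cut sets the length of the strand that enters sheet A.

Chymotrypsin cuts the canonical P1–P1′ bond and supplies the whole strand. Glu-C looks attractive when protein is scarce, since antitrypsin does not trap it, but it cuts at P5–P4. With four residues missing from the sheet, methyls around its base shift by up to about 0.3 ppm. When you can see only a few peaks, that could persuade you that the liver makes a different structure.

1. Choose Z monomer with glycosylation as close to that of the inclusions as possible. Secreted protein carries different glycans from protein retained in the liver.
2. Test the digest on an aliquot, since enzyme activity varies. Scale up expecting much of the antitrypsin to be lost as covalent complex.
3. Combine bovine chymotrypsin with a 1.5-fold molar amount of antitrypsin, and leave overnight at 37 °C.
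4. Stop the reaction with an inhibitor cocktail covering serine proteases.
5. Elute from an anion exchanger with 0–1 M NaCl in 20 mM Tris, pH 8.0. Use SDS-PAGE to exclude fractions containing complex or intact monomer, and confirm the cut by mass spectrometry if you can.
6. Exchange both samples into the same buffer and measure at the same temperature. Working at 328 K narrows the polymer lines.
7. Compare the proton positions of valines 145, 173, 311 and 321.

Word your conclusion cautiously. Support for this comparison is strongest for small, mostly circular polymers made by heating, and is thinner for liver material. If you can spare protein, make a Glu-C sample too and see which reference your mouse polymers follow. Even a good match describes the subunit's fold and only indirectly constrains the linkage.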